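Pale seams can run through cartilage grown from tiny thawed spheres of tissue. They mark surfaces whose cells died, probably from an abrupt drop in the surrounding protein. An overall survival count gives little warning, because the living cores hold most of the cells.

Bacteria can fool an average too. Under an antibiotic, some cells' optical signatures move in one direction and others' in the reverse, so a vulnerable population seems unmoved. Whether outnumbered or opposed, a strong response fades when added to different ones.

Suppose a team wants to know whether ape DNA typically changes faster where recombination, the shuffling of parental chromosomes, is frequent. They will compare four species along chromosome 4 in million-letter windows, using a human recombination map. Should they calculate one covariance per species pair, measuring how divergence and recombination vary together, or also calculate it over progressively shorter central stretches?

A chromosome, like a cartilage sphere, has an outside that differs from its middle, and as with the bacteria, the parts can pull against each other. Its tips both shuffle and diverge quickly, so one figure could suggest that the two go together everywhere.

Yet leaving out the tips can turn the relationship upside down. In the middle, the covariance can be negative, and more so for older splits, perhaps because shuffling helps selection remove harmful mutations. Researchers' findings conflict, so the team should take the second route and check. They should plot divergence to locate the fast regions, compare the middle half with the whole, confirm that nearby cutoffs give the same sign, and publish both trends against split time.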